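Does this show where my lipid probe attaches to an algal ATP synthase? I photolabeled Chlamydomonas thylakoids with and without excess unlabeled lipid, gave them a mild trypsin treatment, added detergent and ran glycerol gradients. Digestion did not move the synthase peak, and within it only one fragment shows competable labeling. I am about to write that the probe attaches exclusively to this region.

You can only say that about label recovered in the peak. Cleaved complexes can sediment almost normally after leaving a strongly labeled piece near the top. This is not widely documented, so check your own gradients.

Examine all fractions, including the pellet, for protein and label on gels. Sequence the competable bands, since synthase fragments may sit among other lipid-binding proteins. Total each fragment's competable signal, adjusted for loading. Also run labeled, digested, purified synthase without fractionation. Labeled bands there that your peak lacks would put "exclusively" in doubt.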